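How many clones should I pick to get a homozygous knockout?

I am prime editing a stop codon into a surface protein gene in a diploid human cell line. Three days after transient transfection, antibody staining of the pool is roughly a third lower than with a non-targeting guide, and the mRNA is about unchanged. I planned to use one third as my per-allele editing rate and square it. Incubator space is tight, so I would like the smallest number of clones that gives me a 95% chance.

Get the allele frequency from DNA before you size the screen, because squaring magnifies any error in it. On reporters, a targeted nickase can reduce protein with neither an edit nor a drop in mRNA, and a non-targeting guide does not reveal this. Freshly transfected pools may show excess loss at endogenous genes too. The evidence there is thinner, so test your locus as follows.

1. Set up matched cultures with editor plus non-targeting guide, editor plus pegRNA, and H840A nickase without reverse transcriptase plus that pegRNA. If you use a second nicking guide, put it in both targeted cultures.

2. At around 72 hours, stain part of each culture and extract DNA from the rest.

3. Deep-sequence the locus. Your editing rate, e, is the number of reads with exactly the planned edit over all aligned reads. Count indels separately.

4. Label the normalized staining N for non-targeting, K for nickase and P for edited. Overall loss is 1 − P/N, targeting background is 1 − K/N, and editing-associated loss is about 1 − P/K. The last is an unvalidated estimate that requires multiplying effects, equal background from both enzymes and no staining from edited alleles. Compare it with e across replicates, and keep e if they differ.

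5. If alleles are edited independently, the homozygous fraction is e², and you need ln(0.05)/ln(1 − e²) clones, rounded up. Treat this as a planning figure, since edits often cluster in well-transfected cells.

Your assumed rate of one third calls for 26 clones. If the true rate were, hypothetically, one fifth, you would need 74, and picking 26 would leave about a one-in-three chance of finding nothing.

Finally, verify homozygosity by sequencing and confirm protein loss in those clones. Targeting background should matter little by then, because the editor will be gone.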